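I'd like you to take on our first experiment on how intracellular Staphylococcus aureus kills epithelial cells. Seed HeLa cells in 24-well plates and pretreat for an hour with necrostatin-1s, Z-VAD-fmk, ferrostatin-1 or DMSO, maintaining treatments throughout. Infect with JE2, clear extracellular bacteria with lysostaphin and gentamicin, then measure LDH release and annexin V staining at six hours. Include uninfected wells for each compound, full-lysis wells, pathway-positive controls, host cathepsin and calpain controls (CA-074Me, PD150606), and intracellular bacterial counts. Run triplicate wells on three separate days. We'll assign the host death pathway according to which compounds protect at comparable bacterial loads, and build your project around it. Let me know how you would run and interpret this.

Once inside a HeLa cell, a JE2 bacterium sits in an endosomal compartment, turns on its toxins, escapes over the next few hours and secretes proteins into the cytosol. Six hours may catch only early killing, but infected DMSO wells will show whether there is enough to measure. Antibiotics can enter once the host membrane fails, so I would read low counts in badly damaged wells cautiously. Annexin V also labels ruptured cells, which is acceptable because we aren't using it alone to identify apoptosis.

Throughout this time, however, the bacterium and its secreted enzymes are exposed to our inhibitors too. One of those enzymes, staphopain A, is a papain-like cysteine protease that can contribute to killing from inside the cell. Z-VAD-fmk carries a cysteine-reactive group and inhibits some papain-like enzymes as well as caspases. If it disables staphopain, cells could survive with an unchanged bacterial load, and we would wrongly credit host caspases.

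I then ask whether our controls would expose that. Uninfected wells reveal drug toxicity, pathway controls show that the drugs work, and counts show that bacteria are alive, but none reports bacterial protease activity. The cathepsin and calpain controls address alternative host targets. Protection by CA-074Me could itself reflect staphopain inhibition, while its failure would not clear Z-VAD-fmk. Necrostatin-1s and ferrostatin-1 lack this reactive chemistry, so they worry me less.

I would run the experiment as described, with two additions before assigning a pathway. First, I would test protective compounds at their working concentrations against staphopain activity in JE2 supernatant, using an scpA mutant to define background. Second, I would require matching protection from a host genetic perturbation, such as removing caspases 3 and 7 for apparent apoptosis. I am unsure whether this cross-inhibition will occur at our doses, but confident that protection at equal loads cannot by itself place the target in the host.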